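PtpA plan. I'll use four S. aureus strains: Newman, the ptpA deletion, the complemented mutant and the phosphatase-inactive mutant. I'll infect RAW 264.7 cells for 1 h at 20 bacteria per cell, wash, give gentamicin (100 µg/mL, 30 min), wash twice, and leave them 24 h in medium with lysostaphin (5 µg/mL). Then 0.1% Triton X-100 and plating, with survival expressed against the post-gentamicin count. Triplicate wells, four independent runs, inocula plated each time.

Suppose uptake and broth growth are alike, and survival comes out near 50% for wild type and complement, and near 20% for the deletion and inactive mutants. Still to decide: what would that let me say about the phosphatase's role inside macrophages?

A bacterium counted after gentamicin can be missing at 24 h because the macrophage killed it, because it escaped into lysostaphin, or because it was lost at harvest. The second route deserves thought, since a strain that damaged more macrophages would look like a poor survivor. To turn 50% into 20%, though, both mutants would have to lose about 60% of the bacteria otherwise recovered, through extra lysis or detachment. That would probably be visible in the monolayer, and it would require loss of the phosphatase to make the bacteria markedly more destructive. Nothing here suggests that, so I consider it unlikely. An LDH measurement or adherent cell count at 24 h would check it cheaply.

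At harvest, residual lysostaphin could kill bacteria as Triton releases them, so wash the wells before lysis. Any carryover would lower the 24 h counts without affecting the baseline, but it should act similarly on all four strains. It could distort the absolute percentages, yet is unlikely to create a deficit that follows ptpA genotype. The same applies to small losses during washing and detergent treatment.

The strain comparison is otherwise strong. Similar uptake and normalisation to the post-gentamicin count separate persistence from entry, similar broth growth argues against a general fitness defect, and complementation ties the phenotype to ptpA. The inactive mutant then points to catalysis, provided that the altered protein is made at normal levels.

You could say that PtpA promotes survival of Newman inside RAW 264.7 macrophages and that this depends on its phosphatase activity, with about 2.5-fold fewer viable bacteria recovered at 24 h without it. This is net survival, the balance of killing and replication, and PtpA contributes to it without being essential. Whether the enzyme acts on a host protein or a bacterial one remains a question for the next experiment.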